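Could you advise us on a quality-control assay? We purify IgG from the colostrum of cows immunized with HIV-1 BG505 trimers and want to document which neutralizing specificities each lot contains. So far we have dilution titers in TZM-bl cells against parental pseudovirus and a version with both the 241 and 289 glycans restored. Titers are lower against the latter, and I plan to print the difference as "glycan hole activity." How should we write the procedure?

Replace the double knock-in with single ones before you fix the procedure. Its 289 mutation, P291S, also blocks antibodies to adjacent C3/V4, so your certificate could credit their activity to the hole. Evidence for this is limited and comes mainly from guinea pigs, so let the following panel show whether it applies to cattle.

1. Assay every lot against parent, S241N, P291S and T465N, plus mutants at 357–360, 396 and glycans 339, 363 and 392.
2. Include a known hole antibody, and a broadly neutralizing antibody to reveal general sensitivity shifts.
3. Express each mutant ID50 as a percentage of the parent's, treating under 50% as a loss.
4. Record probable hole activity when S241N causes loss and C3/V4 mutants mostly do not. Confirm by imaging, because fusion-peptide antibodies can behave similarly.
5. Record losses at 357–360 or 396 as C3-region. Narrow this to C3/V4 if glycans 339/392 matter and S241N does not. Narrow it provisionally to C3/465 if T465N is the only knock-in that matters, since its selectivity is unproven.

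Pooled IgG can carry several specificities, so list each separately.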